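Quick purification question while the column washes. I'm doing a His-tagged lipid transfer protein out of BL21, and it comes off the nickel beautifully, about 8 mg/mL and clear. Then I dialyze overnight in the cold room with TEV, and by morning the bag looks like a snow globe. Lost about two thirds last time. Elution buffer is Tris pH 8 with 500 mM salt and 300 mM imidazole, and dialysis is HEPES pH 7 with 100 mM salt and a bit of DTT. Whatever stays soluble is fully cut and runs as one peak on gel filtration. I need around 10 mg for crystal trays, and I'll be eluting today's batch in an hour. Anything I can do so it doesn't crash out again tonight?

Keep the salt high and the pH at 8 tonight. The likeliest cause is dropping to 100 mM salt while possibly moving toward the protein's pI, all at high concentration. Make up 20 mM Tris or HEPES pH 8, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP or 1 mM DTT. Check the cleaved protein's calculated pI and stay at least a unit away. TEV is somewhat slower in high salt, but 1:20 by mass overnight is usually plenty.

Dilute the eluate straight away to 1 to 2 mg/mL with that buffer. Add 1 mM EDTA before any DTT, since leached nickel can also cause precipitation, and remove both before a reverse nickel step.

While dialysis starts, dilute small samples fivefold into pH 7 and pH 8 buffers at final salt concentrations of 100 and 500 mM, with and without TEV. Check for cloudiness after an hour or two at room temperature. If only the TEV samples cloud, the cleaved protein is less soluble, so cut more dilute or try trays with the tag on. Holding back part of today's batch uncut is good insurance.

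Tomorrow, spin, run gel filtration in at least 300 mM salt, and concentrate last. Your single peak is encouraging, so even if some crashes, keep the supernatant for trays.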